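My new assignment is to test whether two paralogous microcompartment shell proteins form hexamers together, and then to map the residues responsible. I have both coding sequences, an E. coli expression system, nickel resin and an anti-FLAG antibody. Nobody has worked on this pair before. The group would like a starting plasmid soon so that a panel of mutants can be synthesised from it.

Every mutant will inherit my tag positions, so I need to settle those first. Defaulting to two C-terminal tags could hide real mixing. Synechocystis CcmK4 appears to be clipped when tagged there, and same-end tags weaken its signal with CcmK3. That pair works with N-terminal His on CcmK4 and C-terminal FLAG on CcmK3, but the evidence is qualitative and I cannot assume mine will match.

First I will express each subunit alone with a short tag at either end, watching for extra bands and insolubility. Insoluble versions stay in, since a partner may rescue them.

The deciding experiment is to co-express all four bait/partner arrangements in parallel: N/N, N/C, C/N and C/C. Beside them goes His-tagged bait with FLAG-tagged bait, showing the signal from efficient mixing. I will stain the eluates for bait and blot for partner. A blank lane that also lacks bait says nothing about compatibility.

Whichever arrangement gives intact, abundant bait and the strongest partner band becomes the parent. Only then will I order mutants.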